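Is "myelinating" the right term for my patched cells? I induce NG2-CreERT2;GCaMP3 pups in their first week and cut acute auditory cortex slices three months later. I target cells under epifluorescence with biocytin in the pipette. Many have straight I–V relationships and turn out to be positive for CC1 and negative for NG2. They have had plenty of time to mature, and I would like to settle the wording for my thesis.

They are more likely to be differentiating cells that do not yet express myelin basic protein (MBP). Your slices probably contain many recombined myelinating cells, but GCaMP3 becomes faint with maturation, so you tend to pass them over. Meanwhile, adult precursors keep supplying younger, visible cells, which acquire your staining pattern and a straight I–V before making sheaths. Waiting three months does not remove that bias.

For now, use "differentiating (putatively premyelinating) oligodendrocytes" and explain that you targeted them by live fluorescence.

To settle it, stain the filled slices for MBP, using 1% Triton and four nights in primary antibody. Examine confocal planes about 0.3 µm apart, since projections can superimpose nearby myelin on your cell. Ramified, negative branches indicate a premyelinating cell, provided myelin at that depth has stained. Processes running into MBP+ sheaths justify "myelinating."

The fading has only been described qualitatively. You can check it by staining fixed sections with anti-GFP and looking for myelinating cells that appear only after amplification.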